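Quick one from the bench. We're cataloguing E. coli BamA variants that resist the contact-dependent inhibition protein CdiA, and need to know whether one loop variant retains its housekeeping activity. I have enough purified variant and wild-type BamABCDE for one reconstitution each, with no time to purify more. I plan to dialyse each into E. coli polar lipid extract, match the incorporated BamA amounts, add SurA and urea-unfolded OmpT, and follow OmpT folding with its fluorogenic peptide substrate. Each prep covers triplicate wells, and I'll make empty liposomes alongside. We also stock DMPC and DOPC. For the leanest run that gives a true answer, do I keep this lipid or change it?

A rising fluorescence trace tells us that something is cutting the peptide, so we need to ask what could do that if our variant were dead. The strongest rival is OmpT folding into the bilayer unaided, and here the lipid matters. Thin DMPC bilayers admit outer membrane proteins fairly readily, especially near their phase transition, and DOPC also lacks the headgroups that hinder spontaneous insertion. Either could raise the background and make an impaired variant look competent. Polar extract, rich in phosphatidylethanolamine and phosphatidylglycerol, keeps that route slow, and our empty liposomes, given the same SurA and OmpT, will measure what remains.

The second rival is protease carried through purification, since E. coli outer membranes can contain native OmpT. Empty liposomes wouldn't reveal that, and we have no spare proteoliposomes for extra wells. However, a contaminant would cut the peptide before we added unfolded OmpT, so the order of addition gives us that check for free.

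We could also get a weak trace from a perfectly good variant. Poor incorporation is covered by matching BamA after reconstitution. Orientation and vesicle quality may differ between two single preps, but changing lipid wouldn't remove that variation, and it is more likely to shift the rate than abolish activity. Our triplicates measure well-to-well scatter, so they can support retained activity, though not a fine ranking. Residual urea and any limit on OmpT activity from the lack of lipopolysaccharide apply equally to both complexes, and wild type shows whether the assay is working.

We keep the E. coli polar lipid extract and run variant, wild type and empty liposomes as planned. We just read a short baseline with peptide before adding OmpT, to expose any carried-over protease. I'm confident this is the best lipid of the three, and an OmpT-dependent rate clearly above empty liposomes will be good evidence that the variant retains folding activity.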